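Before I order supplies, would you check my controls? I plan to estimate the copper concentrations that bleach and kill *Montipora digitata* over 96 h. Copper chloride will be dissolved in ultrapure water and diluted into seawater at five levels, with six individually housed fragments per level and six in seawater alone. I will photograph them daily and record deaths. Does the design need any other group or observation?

Your design covers the question. An extra control and an extra observation are called for when a chemical is delivered in a carrier such as dimethylformamide. That solvent triggers mesenterial filament ejection in a clone of this coral, and perhaps more widely, without detectable bleaching or death in four days, so a responding control can pass unnoticed. Your stock is made in water, which leaves no carrier effect to look for. Ejection would not help you measure copper toxicity either, since it doesn't track copper even at lethal concentrations.

Use acid-washed vessels, and keep stock additions small enough to leave salinity unchanged. Assign fragments at random, hold light and temperature steady, and renew the solutions at 48 h. Measure dissolved copper before and after renewal, because some may be lost to surfaces. Photograph against a colour reference under fixed lighting, and define death before you start. Then fit bleaching and mortality against the measured concentrations.

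Place the order and run the test with the seawater control you have planned.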